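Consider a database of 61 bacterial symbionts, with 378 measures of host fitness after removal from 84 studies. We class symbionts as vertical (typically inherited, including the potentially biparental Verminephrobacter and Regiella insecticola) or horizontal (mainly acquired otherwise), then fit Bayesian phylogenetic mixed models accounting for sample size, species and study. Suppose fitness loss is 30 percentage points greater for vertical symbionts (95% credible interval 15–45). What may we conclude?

My first thought is about the two symbionts that may be inherited from both parents. Biparental inheritance lets symbiont lineages mix, which resembles horizontal transmission and could weaken the alignment of host and symbiont interests. Could calling Verminephrobacter and Regiella vertical have distorted the comparison?

They still pass from parent to offspring, so the classification fits the stated definition. They are also only two of 61 symbionts. As a rough illustration, if half the symbionts were vertical and these two differed from the rest of that group by a full 50 points, they would move its mean by about three points. That is small beside a difference of 30 with a lower bound of 15. Even if they contributed many measurements, the species and study effects would limit their influence. And if they behave like horizontal symbionts, with less dependent hosts, including them should dilute the vertical mean and shrink the gap. I could refit with them reclassified, but I would expect the same answer.

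I also wonder whether a few heavily studied groups, such as insects with ancient nutritional symbionts, could supply the whole pattern. That would matter if the 378 measures were treated as independent, but the phylogenetic and species terms address that clustering, and the interval already reflects it. Vertical transmission may still travel with nutritional function or the age of the partnership, which limits what I can say about cause without undoing the association.

I would conclude that, among the symbioses studied, hosts depend more on vertically transmitted bacteria. Removal costs them about 30 percentage points more fitness, with a 95% posterior probability under the model that the difference lies between 15 and 45. This is consistent with vertical transmission favouring the evolution of dependence, although dependence could also favour vertical transmission.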